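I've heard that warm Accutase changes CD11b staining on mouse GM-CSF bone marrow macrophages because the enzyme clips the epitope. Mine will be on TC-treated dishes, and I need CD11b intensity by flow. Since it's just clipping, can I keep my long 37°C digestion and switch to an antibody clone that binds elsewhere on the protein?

Don't rely on that. The shift is real, but cleavage is only one possible explanation. Cells might instead internalize or redistribute CD11b during warm detachment, which changing clones wouldn't necessarily solve.

Keep your antibody and change the harvest. Use Accutase for 10 minutes wholly at room temperature, then gently scrape off what's left. This gives CD11b intensity comparable to EDTA. F4/80 still differs moderately, so check each quantified marker, in matched live gates, against a parallel dish scraped after 15 minutes in EDTA on ice.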